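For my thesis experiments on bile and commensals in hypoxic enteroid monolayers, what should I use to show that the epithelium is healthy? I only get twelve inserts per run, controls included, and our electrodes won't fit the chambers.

Use Lucifer yellow permeability as your main measure, backed by LDH release and endpoint staining. All three can come from the same insert, without electrodes.

1. Before treatment, photograph each monolayer to document confluence. If your electrodes fit the inserts outside the chambers, take a baseline resistance there.
2. Near the end, sample medium for LDH before adding dye. Bile, acid and bacteria can interfere, so check recovery of cell lysate spiked into those media.
3. Add 100 µM Lucifer yellow apically in deoxygenated buffer for the final hour, then read basolateral samples at about 428 nm excitation and 536 nm emission against matched standards. Passage below roughly 1 to 2% per hour is a reasonable starting criterion, to refine against your vehicle controls.
4. Fix the membrane and stain for ZO-1, actin and nuclei. Cutting it in half lets you also stain for cleaved caspase-3 or MUC2.

I would run vehicle, bile, bacteria and both together in triplicate, across at least three independent runs. Use one pilot run for the cell-free, EGTA-disrupted, fully lysed and normoxic controls, so they don't consume inserts every time.

In static hypoxic duodenal cultures, bile and commensals can each cause damage alone yet leave the epithelium intact together. This may vary with donor and strains, so choose your bile dose with bacteria present, and don't require the bile-only or bacteria-only wells to stay healthy.

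If bile interferes with the fluorescence, try 4 kDa FITC-dextran, reading it at neutral pH, though it is less sensitive to subtle leaks. Set exclusion criteria before treatment, since later leakiness may be your result.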